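If volunteers feel nearly as detached after a nature film as after mirror gazing, a hasty reader decides that mirrors do little. In fact, solitary viewing in low light also induces detachment, so the comparison is between two inductions.

Equally, when the control compound PIR3.5 kills leukaemia cells, one might dismiss killing by its relative, the inhibitor IPA-3, as nonspecific. But the control has unexplained toxicity of its own in some lines. Each error comes from treating an active comparator as zero.

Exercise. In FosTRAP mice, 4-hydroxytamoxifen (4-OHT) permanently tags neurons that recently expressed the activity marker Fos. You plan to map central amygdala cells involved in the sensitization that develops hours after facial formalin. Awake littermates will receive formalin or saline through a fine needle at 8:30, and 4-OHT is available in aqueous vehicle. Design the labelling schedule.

Solution. The control is a real experience for the animal, and if it moves the readout as the treatment does, the treatment is underestimated. Saline injection matches the film and the control compound, because restraint and puncture stimulate the amygdala. Dosing at the Fos peak, around one hour, risks tagging those cells in both groups and making formalin look unremarkable.

The analogies cannot supply a schedule. That comes from this region's response to paw injections, which facial injections probably share: saline labelling remains raised at two hours and is near baseline by five, while formalin-driven labelling persists. Choose for contrast, and give 50 mg/kg 4-OHT intraperitoneally at 13:30. Since the timing evidence is preliminary, a full answer also pilots both delays against mice receiving 4-OHT alone, accepting fewer labelled cells in exchange for saline counts near that baseline.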